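Dear student,

A hydroponic grower naturally assumes that manganese leaving the nutrient solution has entered the plants. Yet much of it can go elsewhere, possibly through precipitation or microbial oxidation. Uptake comes out far too high unless the plant tissues themselves are analysed.

A biochemist may likewise weigh out arginine-rich histone and record it as the protein H3, although related histones purify with it and can form most of the powder. Both people give a sum the name of one contributor, and so exaggerate that contributor. Keep them in mind for your project.

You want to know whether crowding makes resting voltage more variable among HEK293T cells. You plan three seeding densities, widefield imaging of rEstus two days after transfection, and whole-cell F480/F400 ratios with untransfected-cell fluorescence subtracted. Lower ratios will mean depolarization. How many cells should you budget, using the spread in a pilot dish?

Your F400 is also a sum, like the lost manganese or the powder, and surface sensor supplies only some of it. Internal compartments can shine at 400 nm while looking empty at 480 nm, probably because they are acidic. They don't report surface voltage, so cells read too depolarized, each by its own amount. Your pilot would count those differences as voltage variation, and no number of cells would separate the two.

Settle the regions before the sample size. Untransfected cells contain no sensor to subtract, and a whole-cell calibration absorbs only the average error. Draw a narrow peripheral band at 480 nm, trim wherever it touches spots at 400 nm, and use identical pixels for both background-subtracted channels. Calibrate voltage-clamped cells by that rule, then calculate your cell numbers from the spread of these membrane-only voltages.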